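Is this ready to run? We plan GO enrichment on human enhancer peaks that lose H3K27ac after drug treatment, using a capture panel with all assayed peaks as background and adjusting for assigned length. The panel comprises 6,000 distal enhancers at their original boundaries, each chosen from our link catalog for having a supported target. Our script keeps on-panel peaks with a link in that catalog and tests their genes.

A step that keeps only documented cases can drain a test of power if many real cases are undocumented. That happens with genome-wide peaks, where link catalogs miss so much that unlinked distal peaks need to go to the nearest gene.

For that loss to occur, though, some peaks must fail the lookup. Your panel was drawn from the very catalog that the script consults, so every peak under study has a target. The link filter removes nothing, and a fallback would have nothing to assign. Your background also matches what you could have detected.

Go ahead as written. Keep the enhancers at their present boundaries, use their catalogued targets, and report the result as enrichment within the panel.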